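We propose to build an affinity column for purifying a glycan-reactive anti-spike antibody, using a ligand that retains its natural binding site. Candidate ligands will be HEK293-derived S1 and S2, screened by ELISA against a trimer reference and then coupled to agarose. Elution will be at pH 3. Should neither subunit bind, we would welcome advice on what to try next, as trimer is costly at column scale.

Review: The search stops at pieces that themselves contain smaller candidates. Going smaller after a failure sounds pointless, but trimming a protein can reveal binding that the longer version lacks. The new ends may affect access to the site or the processing of its sugars, though neither has been demonstrated.

Two failed subunits would invite you to decide that only assembled trimer will do. That could be true, since some epitopes span protomers, but you might also be abandoning a cheap ligand within S1.

Try the N-terminal and receptor-binding domains next, or better, add them to the initial screen. An S1-negative antibody can give trimer-level signal on the N-terminal domain from the same host. This is known for few antibodies, so I can't promise a hit.

Nor would a hit prove that you have the natural site. Make one knockout for each N-linked site in that domain, whether oligomannose or complex, and titrate against wild type. Transfer those that lower binding into soluble trimer, separately and in combination, and look for a matching loss.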